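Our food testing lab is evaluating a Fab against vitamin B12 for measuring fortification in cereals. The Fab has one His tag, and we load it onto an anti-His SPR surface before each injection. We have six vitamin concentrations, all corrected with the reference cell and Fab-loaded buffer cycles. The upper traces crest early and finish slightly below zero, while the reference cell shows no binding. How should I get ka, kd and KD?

Fit the two phases separately, ending each association segment before it turns down. Vitamin binding appears to release some of the much heavier Fab. Buffer cycles cannot reproduce that loss, so a global 1:1 fit would misread it as kinetics.

Use R = Req × (1 − exp(−kobs × t)) for association, and take ka from the slope of kobs versus molar concentration. For dissociation, timed from injection end, use R = A × exp(−kd × t) + offset, leaving the offset free to fall below zero. Then KD = kd/ka. This correction is approximate, so check that omitting your top concentration changes little.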